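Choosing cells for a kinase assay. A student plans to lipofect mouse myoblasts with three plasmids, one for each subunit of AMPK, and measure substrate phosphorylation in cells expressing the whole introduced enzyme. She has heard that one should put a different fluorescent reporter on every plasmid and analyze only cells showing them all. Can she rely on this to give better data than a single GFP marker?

The method identifies cells expressing every reporter, but its advantage for the final assay is unproven. Without it, incomplete cells can pass unnoticed: in lipofected A549 cells, only about half of those expressing anything detectably express all three plasmids, even with extra DNA. Myoblasts need their own measurement.

She should run a three-color pilot, unmixing with single-plasmid samples and setting each gate on a mix lacking that plasmid. Dividing triple-positive cells by GFP-positive cells gives the complete share. If that meets her assay's needs, she should keep GFP alone, and otherwise gate on all three.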